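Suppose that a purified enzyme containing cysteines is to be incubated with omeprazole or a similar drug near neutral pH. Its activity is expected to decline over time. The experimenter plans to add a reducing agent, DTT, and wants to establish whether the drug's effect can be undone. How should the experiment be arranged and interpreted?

Let A be the active fraction relative to drug-free enzyme. In a simple model with inactivation constant k and recovery constant r,

dA/dt = −kA + r(1 − A).

If DTT only stops the attack, k and r are both zero, and A holds at its current value. If DTT also repairs the enzyme, r is positive and A climbs. Thus only a climb demonstrates reversal.

A disulfide cannot be assumed to guarantee that climb. For purified Giardia triosephosphate isomerase with unacidified omeprazole, DTT stops the loss but restores neither activity nor thiols. On other proteins, this is a risk to test.

The recovery term requires some inactive enzyme, while seeing a halt requires some activity left. Therefore add 5 mM DTT at A values near 0.75, 0.50 and 0.20, keeping DTT-free and drug-free controls.

Since A does not reveal whether cysteines are occupied, also measure free thiols before and after 15 minutes of reduction. Spin, desalt and use 1 mM Ellman's reagent in 5% SDS, normalizing to identically treated drug-free protein. Conclude reversal if both quantities recover, and treat the enzyme as still modified if neither does.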